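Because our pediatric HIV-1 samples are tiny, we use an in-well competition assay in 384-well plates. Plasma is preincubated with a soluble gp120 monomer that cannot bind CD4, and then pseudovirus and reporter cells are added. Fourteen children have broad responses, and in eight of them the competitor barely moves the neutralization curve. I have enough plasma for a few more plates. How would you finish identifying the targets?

The customary move is to treat uncompeted activity as apex, interface or gp41 antibody and drop the N332 supersite. Its flaw is that a soluble monomer, like one on a bead, can only divert antibodies that bind it. Something like half of N332-dependent broad plasmas may respond weakly to monomer, so that shortcut can put children in the wrong category.

1. Spend your first plate on supersite glycan knockouts for all fourteen children. Include single and double mutants, since losing one glycan may leave a usable neighbor. Divide wild-type ID50 by mutant ID50, and look for more than a twofold loss in upwards of three strains, preferably from several subtypes.

2. Alongside them, cover apex residues 160, 166, 169 and 171. Testing 160 alone would miss many apex responses. Save interface mutants for samples still unexplained.

3. As volume allows, try monomers from several neutralized strains separately against a cross-clade panel, or adsorb with them for three or four rounds. A control-to-treated ID50 ratio over two is an effect, although it does not rule out the apex or interface.

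4. Check the CD4-binding site by competing neutralization with a resurfaced core. A weak monomer effect normally makes that site less likely, but your competitor is altered there.

5. Establish any membrane-proximal gp41 response through peptide competition on HIV-1 strains, because HIV-2 chimera neutralization overcalls it. Give kifunensine-treated virus low priority, as it implicates glycans without saying which.

6. Review everything together and rank sites by median titer reduction and how many viruses are affected. Believe consistent knockout losses over a flat competition result, and leave unclear children as mixed or undefined.

Reports of monomer-resistant N332 activity are inconsistent, and its frequency in children tested this way is uncertain. Cross-tabulate your competition and knockout calls to find out. Present the targets as provisional until antibodies are cloned, since mutations can disturb Env folding.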